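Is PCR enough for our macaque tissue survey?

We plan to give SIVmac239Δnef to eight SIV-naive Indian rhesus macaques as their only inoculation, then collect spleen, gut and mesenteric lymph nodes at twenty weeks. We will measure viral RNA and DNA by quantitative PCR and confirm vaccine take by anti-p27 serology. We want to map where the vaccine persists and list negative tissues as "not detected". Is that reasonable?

Run your quantitative PCR on each tissue as planned, with the usual extraction controls, no-template controls and standards. Normalise to cell number or nucleic acid input, and give the detection limit beside each negative result.

PCR and serology need supplementing when vaccinees have been challenged intravenously with SIVmac239 and someone wants to claim sterilising immunity. In that setting, lymph node CD8+ T cells respond to challenge-specific Nef even among animals that appear completely protected. The favoured explanation is that the challenge virus infected some cells before being held down or removed. One would then test nodes for Nef responses and spleen for Nef protein, against matched vaccinees that had not been challenged.

Your animals receive the vaccine as their only inoculation. With no wild-type exposure, there is no hidden challenge infection to look for and no claim of protection to qualify. Assays for wild-type Nef would tell you nothing about where a nef-deleted vaccine persists. Keep your design, and report negative tissues as having no vaccine virus detected at the stated limit.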